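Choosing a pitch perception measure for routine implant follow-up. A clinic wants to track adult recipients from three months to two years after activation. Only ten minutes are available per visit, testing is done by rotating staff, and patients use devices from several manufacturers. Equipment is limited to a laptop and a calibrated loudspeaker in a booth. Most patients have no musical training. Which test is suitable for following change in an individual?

I'd use the pitch direction subtest of the Clinical Assessment of Music Perception (CAMP). Patients choose the higher of two notes, so it needs no musical training. It is automated, works through a loudspeaker with any device, and has shown good retest reliability in adult recipients. Confirm availability and time it on a few patients, since it may fill most of your slot.

To make visits comparable:

- Present at 65 dBA from a marked seat one metre away, with scripted instructions and brief practice.
- Use the everyday program, remove any opposite device, and plug ears with useful acoustic hearing.
- Log map and processor changes, especially frequency allocation.
- Give a full practice run before the three-month visit, so that learning the task doesn't pass for improvement.

Individual thresholds are noisy, so retest about 20 stable users and work with log thresholds. Count a change as real when it exceeds 2.8 times the within-person standard deviation. Until then, a doubling or halving confirmed at the next visit is a reasonable working rule.

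CAMP stops at one semitone, so for patients who reach that, melodic contour identification with closely spaced notes gives more headroom. If CAMP is unavailable or too slow, run 80 higher-or-lower trials split across 1, 2, 4 and 8 semitones, with level roved, and track percent correct.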